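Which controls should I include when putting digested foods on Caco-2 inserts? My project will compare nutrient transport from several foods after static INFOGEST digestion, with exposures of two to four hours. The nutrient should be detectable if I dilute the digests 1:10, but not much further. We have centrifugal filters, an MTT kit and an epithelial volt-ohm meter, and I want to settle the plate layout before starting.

Include medium-only wells that get every wash, plus a digest of water processed just like your foods. Preparation matters even more, though. At 1:10, the common 10 kDa filtrate weakens the barrier over your time span, generally without failing MTT, so leakage can resemble nutrient transport. Make 3 kDa your default, and confirm how much nutrient gets through the filter.

Use your meter before, halfway through and after exposure. Normalize each well's resistance to its own baseline, then to the equivalent ratio in the medium-only wells. The halfway value, the final value and MTT viability must each be at least 80% of control. If the medium-only wells drop sharply, sort out your handling first.

Not every lab sees the same effect, so spend one plate comparing both cutoffs in replicate on your cells. A failing water digest points to the digestive fluids, while a food-only failure points to the food. Neither reveals the mechanism.

Keep 10 kDa if it passes, use 3 kDa if only that passes, and dilute further and retest if both fail.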